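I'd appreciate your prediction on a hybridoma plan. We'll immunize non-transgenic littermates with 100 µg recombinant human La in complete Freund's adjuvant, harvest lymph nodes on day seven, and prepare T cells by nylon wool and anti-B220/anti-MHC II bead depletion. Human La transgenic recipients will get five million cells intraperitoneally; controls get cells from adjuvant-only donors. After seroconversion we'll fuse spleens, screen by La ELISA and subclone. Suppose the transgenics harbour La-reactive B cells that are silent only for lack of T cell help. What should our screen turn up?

I'll trace the response from the donors. Human La is foreign to them, so day-seven draining nodes should contain primed helper T cells. Nylon wool will lose some activated cells, but plenty should survive purification, and five million cells is a reasonable transfer. Assuming the littermates share an inbred background, these can leave the peritoneum and persist in the recipient. There, La-reactive B cells can capture transgenic La released by normal cell turnover and present its peptides. Since help is all they lack, they should expand, switch class and secrete antibody.

Could donor B cells travel along and supply the hybridomas instead? Nylon wool followed by depletion for two markers should leave few. At a rough 1% contamination, I would have 50,000 B cells, only a small fraction of them La-specific. Plasmablasts could escape the beads more easily, but are mostly short-lived. These survivors would have to reach the spleen and outcompete a resident population receiving the same help, so I consider them an unlikely main source.

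At fusion, marrow plasma cells are left behind and resting B cells contribute poorly, so the screen samples recently activated splenic blasts. That limits yield and favours fusing while titres are rising. At the ELISA, antibodies against a tag or expression-host contaminant could score falsely, but the recipients were never immunized with that preparation, so these should be rare. An irrelevant protein prepared the same way would identify them.

I expect recipients of La-primed T cells to seroconvert and yield a minority of wells secreting anti-human La, including IgG, from which stable monoclonals can be subcloned. These should be predominantly recipient-derived, and some may also recognise mouse La. Recipients of adjuvant-only T cells should remain essentially seronegative and yield few or no specific IgG clones.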